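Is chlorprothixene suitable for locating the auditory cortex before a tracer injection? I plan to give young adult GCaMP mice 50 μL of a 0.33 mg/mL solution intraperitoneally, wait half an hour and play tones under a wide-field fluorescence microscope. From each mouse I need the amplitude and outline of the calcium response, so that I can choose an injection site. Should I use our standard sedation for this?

A hasty reading of such maps would get the vessels wrong by assuming that they respond normally too. Chlorprothixene severely weakens sound-evoked dilation, going by example recordings, though labs disagree. Anyone measuring dilation should first compare their own arterioles awake, sedated and under 1% isoflurane.

You, however, need only the amplitude and extent of the wide-field calcium response, and those barely change at your dose. Your injection site doesn't depend on any conclusion about dilation. Use your standard sedation and map as usual.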